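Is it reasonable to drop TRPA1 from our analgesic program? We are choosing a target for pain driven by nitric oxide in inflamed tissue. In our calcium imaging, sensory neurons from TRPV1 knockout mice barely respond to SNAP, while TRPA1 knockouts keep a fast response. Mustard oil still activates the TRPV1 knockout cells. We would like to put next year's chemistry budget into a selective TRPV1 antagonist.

Keep both for now. TRPV1 deletion can silence TRPA1's SNAP response, which an acute antagonist largely spares, and strong mustard oil can miss that deficit. Sensitization, as in inflammation, may restore the response. This is thinly supported and inconsistent across labs and agonists, so check it. Measure SNAP amplitudes and responder counts in wildtype neurons given the TRPV1 blocker BCTC (1 µM, three minutes ahead). Also pretreat TRPV1 and double knockouts for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS. If slow responses survive blockade and return only in the single knockout, targeting TRPV1 alone probably falls short.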